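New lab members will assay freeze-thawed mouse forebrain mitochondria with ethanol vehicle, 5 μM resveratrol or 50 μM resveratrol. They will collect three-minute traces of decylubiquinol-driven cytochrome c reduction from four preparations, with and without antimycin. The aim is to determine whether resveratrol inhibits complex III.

1. Record the total and antimycin-insensitive rates separately, because a change in either alters the calculated activity.
2. Plot both beside total minus insensitive, at each dose and in the same absolute units. Expect a smaller difference at 50 μM, apparently from a higher background with no drop in the total.
3. Compare each rate with that preparation's vehicle, since matched blanks alone do not demonstrate inhibition.
4. If the background rises as the difference falls, report both movements. A side reaction could mimic or mask inhibition, so obtain independent evidence before claiming or dismissing it.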